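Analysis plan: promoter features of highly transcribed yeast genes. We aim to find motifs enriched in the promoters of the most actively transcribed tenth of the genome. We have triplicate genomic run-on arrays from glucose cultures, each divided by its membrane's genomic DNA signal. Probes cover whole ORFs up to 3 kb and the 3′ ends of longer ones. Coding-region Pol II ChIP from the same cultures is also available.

Before selecting genes, we will correct for length. Run-on signal declines with length faster than ChIP does, so merely aligning the probe classes would favor motifs of short genes.

We will convert both log2 datasets to z-scores over shared genes and, within each probe class, fit each against ORF length by lowess (20% span). Genes will be ranked by run-on z − (run-on curve − ChIP curve). This treats the trend in ChIP, which lacks run-on labeling, as real. Support comes from one platform, so we will inspect our curves and skip correction if they agree.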